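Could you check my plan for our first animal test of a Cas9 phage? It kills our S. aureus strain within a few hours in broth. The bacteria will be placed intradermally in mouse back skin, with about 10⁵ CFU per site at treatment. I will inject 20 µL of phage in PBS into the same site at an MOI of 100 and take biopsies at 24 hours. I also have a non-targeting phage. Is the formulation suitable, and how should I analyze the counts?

PBS is suitable here. Plain liquid becomes a concern on the surface of intact skin, where it dries in about 15 minutes and probably leaves bacteria too dehydrated to express Cas9. That is when a hydrogel is worth using. Your bacteria and phage are both inside the dermis, which stays moist, so go ahead as planned.

Your dose is 100 × 10⁵, or 10⁷ particles per site. Delivering that in 20 µL requires 5 × 10⁸ particles/mL. Match the non-targeting phage to that titer and volume, and include a group receiving PBS alone. Mark each inoculation site so that the treatment reaches the bacteria, and assign mice to groups at random.

At 24 hours, take equally sized biopsies that include the whole site, homogenize them, and plate serial dilutions. Subtract the targeting group's mean log₁₀ CFU from the non-targeting group's mean, and report that difference with a confidence interval. Comparing non-targeting phage with PBS will show whether the particles have any effect independent of the guide.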